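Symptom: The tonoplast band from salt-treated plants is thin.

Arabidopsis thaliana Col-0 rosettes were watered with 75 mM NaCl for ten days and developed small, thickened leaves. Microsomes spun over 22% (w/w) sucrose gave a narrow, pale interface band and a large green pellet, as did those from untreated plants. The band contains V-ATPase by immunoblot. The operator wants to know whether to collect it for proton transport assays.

Assessment: A thin band can signal a real loss when tonoplast is denser than the cushion. This is a concern in Salicornia bigelovii shoots, where it bands at an estimated 26–31% sucrose, and in similar succulent halophytes whose membranes have not been characterized. Such material needs marker profiles from a continuous gradient before steps are selected.

These plants are Arabidopsis, for which the light cut is well established. Tonoplast makes up a modest part of the microsomes, and thylakoids are expected to form a green pellet. Collect the band as usual.

Action:

1. Keep the tubes on ice and remove most of the liquid above the interface.
2. Lift off the pale band with a pipette, taking as little cushion as possible.
3. Dilute it severalfold in cold resuspension buffer so that the vesicles can sediment.
4. Centrifuge at 100,000 × g for about an hour at 4°C.
5. Resuspend gently in a small volume of the normal osmotically supported buffer. Do not wash with carbonate or urea, since the assay requires closed vesicles and working pumps.
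6. Measure protein and run the routine purity checks, using V-ATPase for tonoplast, P-type H⁺-ATPase for plasma membrane and chlorophyll for thylakoids.
7. Add equal amounts of protein from treated and control plants to assay medium containing acridine orange, and start pumping with MgATP. Verify that bafilomycin prevents the fluorescence quench and that ammonium reverses it.

If there is too little protein for the planned assays, start with more rosettes or combine bands from identical tubes. Keep the buffers the same for both groups and leave the cushion at 22%.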